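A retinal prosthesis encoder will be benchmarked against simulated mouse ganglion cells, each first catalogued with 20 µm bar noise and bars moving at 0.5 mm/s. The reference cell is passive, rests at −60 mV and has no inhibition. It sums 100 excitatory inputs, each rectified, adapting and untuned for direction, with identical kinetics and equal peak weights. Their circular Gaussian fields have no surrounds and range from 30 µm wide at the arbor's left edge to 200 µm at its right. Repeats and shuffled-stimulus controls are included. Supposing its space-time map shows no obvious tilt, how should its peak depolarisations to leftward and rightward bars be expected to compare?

An untilted space-time map would ordinarily suggest equal responses in the two directions. However, the noise map estimates a linear filter, and identical input kinetics give every position much the same latency. Rectification and adaptation act within each input before summation, so the map need not capture how those inputs line up during a sweep. Repeats and shuffles establish its reliability without removing that limitation.

The absence of inhibition and active conductances excludes null-side vetoes and dendritic spikes. Passive cable delays could favour one sequence, but they last milliseconds, whereas the bar takes 200 ms to travel 100 µm. Shrinking driving force should compress large depolarisations without usually reversing their order. Neither effect is likely to decide the comparison.

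Field width matters more, because it sets timing as well as spatial coverage. An adapting input responds most strongly as the bar enters its field and is already declining when the bar reaches the centre. Wide fields therefore respond further ahead of their own positions than narrow ones. Taking half-widths of 15 and 100 µm as rough entry distances, the difference in lead is up to about 170 ms at 0.5 mm/s, despite identical kinetics.

A rightward bar meets the narrow fields first, and the wide fields ahead of it start early, drawing the responses together. A leftward bar triggers the wide fields early and reaches the narrow ones late, spreading them apart. For an illustrative 200 µm arbor, onsets would span about 230 ms rightward and 570 ms leftward. Equal peak weights do not cancel this difference, since similar total charge delivered over a shorter interval produces a higher peak.

The forecast is therefore a larger peak depolarisation for rightward bars, moving from small fields towards large ones. Confidence in the sign is fairly high, while the size depends on arbor width and adaptation rate and could be modest if adaptation is slow. The cell's catalogued direction preference should come from the moving bars.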